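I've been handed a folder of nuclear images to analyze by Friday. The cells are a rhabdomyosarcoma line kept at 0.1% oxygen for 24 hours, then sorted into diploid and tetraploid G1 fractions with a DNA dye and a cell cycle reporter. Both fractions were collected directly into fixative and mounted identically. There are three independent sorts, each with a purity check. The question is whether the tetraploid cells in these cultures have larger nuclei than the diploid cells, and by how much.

My first thought is to divide by the diploid median. Is there any reason that denominator would mislead me?

There would be if I were looking at expanded progeny. Cells sorted as diploid after severe hypoxia can acquire enlarged nuclei over later passages in normal oxygen, until they resemble their tetraploid siblings. The evidence for that is narrow, but it would be enough to make me want never-exposed diploids at a matching passage.

These cells went straight into fixative, though. They had no chance to grow or divide after sorting, so the cells in the images are the very cells that passed through the gates. The question also concerns the two fractions as they stood at that moment. The direct comparison answers it.

I'll review the purity checks, segment every image with the same settings, and exclude clumps. Then I'll plot both fractions on common bins and divide the tetraploid median area by the diploid median within each sort. Friday's report will give those three ratios and their spread.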